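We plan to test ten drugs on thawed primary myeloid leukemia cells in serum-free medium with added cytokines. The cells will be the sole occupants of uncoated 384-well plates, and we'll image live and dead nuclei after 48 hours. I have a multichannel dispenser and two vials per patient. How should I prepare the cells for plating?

An image count of patient cells makes me ask what they will be resting on, because a living support can come away and drag them into inseparable clumps. On stromal monolayers, primary leukemia cells added in fresh medium sometimes have that effect, and stroma-conditioned medium makes it less frequent.

Your cells will settle directly on plastic, so there is no monolayer to lose.

Thaw them promptly, wash out the cryoprotectant, and count the viable cells. Suspend them in fresh medium with your cytokines, at a density that gives separate nuclei. Keep the suspension mixed while dispensing, and include vehicle wells on each plate.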